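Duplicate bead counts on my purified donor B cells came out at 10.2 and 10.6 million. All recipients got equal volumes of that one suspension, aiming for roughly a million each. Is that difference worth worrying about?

No, that's good agreement. The counts differ by about 4%, which is within normal pipetting and bead counting variation. Use the mean of 10.4 million to calculate the dose you report.

Since every recipient got the same volume of the same suspension, any error in that estimate applies to them all and won't bias the comparison between groups. There's no need to recount or adjust anything.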